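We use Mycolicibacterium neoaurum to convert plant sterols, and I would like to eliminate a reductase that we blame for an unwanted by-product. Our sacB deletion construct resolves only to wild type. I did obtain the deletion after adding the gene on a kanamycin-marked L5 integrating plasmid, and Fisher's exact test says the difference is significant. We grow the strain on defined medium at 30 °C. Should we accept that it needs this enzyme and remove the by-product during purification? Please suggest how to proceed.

You may still get your production strain. To appear on your plates, a deletion had to form, compete with wild-type siblings and survive sucrose. The added copy could assist at those stages without being needed afterward, and your statistical test establishes only that recovery differed. How often this misleads is unknown, so test your own strain by exchanging the integrated plasmid.

1. Verify that the native reductase gene is deleted and that the only intact copy sits at attB.
2. Prepare an L5 vector with another marker, such as hygromycin resistance, both empty and with the reductase gene. Transform equal amounts separately into the deleted strain. The version with the gene shows whether exchange works in your host.
3. Plate on your defined medium at 30 °C with hygromycin only. Including kanamycin would select for the very copy you want to lose. Keep the plates long enough for late colonies.
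4. Patch onto kanamycin and set aside anything that grows, since it probably retains the gene. Check sensitive empty-vector colonies by PCR and Southern blot for an intact copy anywhere in the genome.
5. For each vector, divide the number of verified swaps by the micrograms of DNA used.

Comparable yields mean that the reductase is dispensable under these conditions, and the empty-vector colonies are the mutant you wanted. Passage one without antibiotic and screen for vector loss to make it unmarked. Then measure growth and sterol conversion, and complement any change.

Swaps with the gene-carrying vector alone strongly support a growth requirement, which regulated depletion can corroborate. If nulls turn up only very rarely, sequence them for suppressors. Failure of both vectors tells you nothing about the gene, so use depletion if the resident plasmid will not exchange.

Meanwhile, give your team the colony counts and say that deletion has so far required a second copy, with essentiality still unconfirmed.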